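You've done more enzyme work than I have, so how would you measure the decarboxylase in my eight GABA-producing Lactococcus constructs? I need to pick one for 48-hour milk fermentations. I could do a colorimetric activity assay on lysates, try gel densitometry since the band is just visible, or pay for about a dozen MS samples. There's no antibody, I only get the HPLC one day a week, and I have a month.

I'd use the activity assay to shortlist, then choose on GABA made in milk. A barely visible band won't quantify well, and twelve MS samples can't replicate eight constructs or show that the enzyme is active.

1. In week one, bead-beat three cultures per construct plus an empty-vector control. Harvest each as it enters stationary phase, since most of your 48 hours comes after growth and an earlier ranking may not hold. Assay at pH 4.5 to 4.7 with about 20 mM glutamate and 0.1 mM PLP, normalising initial rates to total protein. Include boiled-lysate and no-glutamate blanks. Use acetate buffer, kept weak for a pH-indicator readout, and avoid Tris with Berthelot chemistry.

2. In week two, ferment all eight in milk with about 50 mM monosodium glutamate if your process allows it, since milk has little free glutamate. Record pH and freeze clarified samples at 24 and 48 hours, heating them first to stop the enzyme. Run GABA and glutamate on your HPLC day, shortlisted constructs first.

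3. In week three, repeat the best two or three in triplicate, leaving week four spare.

If the rankings disagree, trust the milk, because glutamate transport and acidification can limit production before enzyme level does. If several exhaust the glutamate, raise it to separate them. MS is only worth buying if you need to explain an inactive construct.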